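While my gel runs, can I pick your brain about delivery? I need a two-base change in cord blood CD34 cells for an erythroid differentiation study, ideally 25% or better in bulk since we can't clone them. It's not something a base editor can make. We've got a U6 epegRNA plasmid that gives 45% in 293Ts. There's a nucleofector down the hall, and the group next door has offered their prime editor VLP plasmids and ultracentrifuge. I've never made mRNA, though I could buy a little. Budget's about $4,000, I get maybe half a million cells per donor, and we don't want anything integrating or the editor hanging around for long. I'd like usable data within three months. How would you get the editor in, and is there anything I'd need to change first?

I'd nucleofect purchased PEmax mRNA with a synthetic, end-modified epegRNA. It's transient, needs few cells, and is the best established route for prime editing CD34 cells. For one edit, buying RNA beats learning VLP production, and 25% is plausible, though edit dependent.

Leave the U6 plasmid out, since DNA is toxic to these cells. Your 45% may also flatter the design, because 293Ts have weak mismatch repair. Before ordering, spend three weeks comparing plasmid designs in repair-proficient cells such as K562. Try a nicking guide, ideally one matching only the edited sequence (PE3b), and additional silent changes near the edit or in the PAM, if your biology allows.

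Then start here:

- Order the winning guides with 2'-O-methyl and phosphorothioate ends. Allow roughly $1,200 for guides, $1,200 for mRNA and the rest for reagents and sequencing, but get quotes now, as long RNAs can take weeks.
- Prestimulate thawed cells for 24 to 48 hours in serum-free medium with SCF, TPO and FLT3L at 100 ng/mL each.
- On a Lonza 4D, use 50,000 to 100,000 cells in 20 µL of P3 with DS-130 or EO-100.
- Compare 1 and 2 µg mRNA, each with about 200 pmol epegRNA and 50 to 100 pmol nicking guide. Keep additions near 10% of the volume, and include a mock pulse.
- Check viability the next day, then sequence for edits and indels at days three to five and after differentiation, in case edited cells drop out.

Wash the cells well and add RNA just before pulsing, since carried-over RNases quickly destroy it. Aim to pilot one donor by week seven, leaving time to differentiate two or three more in parallel.

If editing falls short, try PE7 mRNA with a pegRNA designed for it, or add MLH1dn mRNA. I'd borrow the VLPs only if RNA cost or toxicity defeats you, as they need the matching packaging aptamer in your guide and possibly envelope optimization.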